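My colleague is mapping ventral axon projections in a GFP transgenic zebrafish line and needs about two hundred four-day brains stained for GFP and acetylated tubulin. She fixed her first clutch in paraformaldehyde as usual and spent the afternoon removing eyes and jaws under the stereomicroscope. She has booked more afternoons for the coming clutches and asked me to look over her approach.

Her preparation is sound, but it commits her to roughly two working days of dissection. She should fix the coming clutches in 2% trichloroacetic acid, wash, and rock them in 1 mg/mL collagenase for 10–20 minutes, rinsing as soon as they start coming apart. Gentle swirling then releases intact brains in bulk. Her paraformaldehyde-fixed larvae may not digest this way. Both her markers stain well with antibodies, although some other antigens and bright-field detail suffer. Because yield is unquantified, she should first check recovery and tract continuity in a small batch.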